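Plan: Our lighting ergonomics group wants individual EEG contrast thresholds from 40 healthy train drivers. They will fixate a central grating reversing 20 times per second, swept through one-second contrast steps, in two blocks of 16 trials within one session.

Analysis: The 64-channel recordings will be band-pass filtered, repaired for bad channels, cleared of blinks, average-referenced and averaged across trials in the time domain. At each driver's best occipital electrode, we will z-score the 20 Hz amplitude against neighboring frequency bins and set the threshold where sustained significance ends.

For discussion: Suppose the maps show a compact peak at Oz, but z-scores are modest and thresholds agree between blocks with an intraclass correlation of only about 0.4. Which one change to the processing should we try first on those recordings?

A compact peak at Oz suggests that we are recording the expected visual response, and 20 reversals per second does put it at 20 Hz. Our difficulty is more likely the noise beneath it. Sixteen trials reduce random noise only fourfold, and one-second steps give bins 1 Hz wide, so a response of a few tenths of a microvolt competes with a fair amount of beta and neck muscle activity. One chance failure of significance can then shift a threshold by a whole step or more.

Timing errors could weaken the average, since a cycle lasts only 50 ms. However, jitter of 2 ms would cost about 3% of the amplitude, and even 5 ms would cost under 20%. Nothing here points to worse, and averaging amplitudes instead would sacrifice the noise cancellation we need. Blinks carry little power at 20 Hz, while a narrower filter cannot remove noise within the response bin. Longer windows would blend contrast steps.

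Fitting amplitude against contrast might steady the thresholds, but it would inherit the same noisy measurements. Pooling occipital electrodes is also tempting, yet neighbors about 3 cm apart share much of their background. If their noise correlates at 0.9, averaging five removes only about 4% of it while diluting our compact peak.

That same sharing makes subtraction attractive. The average reference leaves in activity spread across the back of the head, whereas subtracting the surrounding electrodes cancels much of it and preserves part of a focal response. With noise correlations of 0.9 to 0.95, the background could fall to roughly a third or a quarter. If half the response survives, the signal-to-noise ratio improves by about 1.4 to 2 times, comparable to recording two to four times as many trials. The gain would shrink or vanish if noise at individual electrodes dominates.

We should therefore try a surface Laplacian at Oz in place of the average reference, keeping the threshold rule unchanged. We can be fairly confident that it is the best first move, though less sure how far the agreement between blocks will rise. Our one precaution is to flag drivers whose Oz or adjacent channels were interpolated, because those channels provide no independent local measurement.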